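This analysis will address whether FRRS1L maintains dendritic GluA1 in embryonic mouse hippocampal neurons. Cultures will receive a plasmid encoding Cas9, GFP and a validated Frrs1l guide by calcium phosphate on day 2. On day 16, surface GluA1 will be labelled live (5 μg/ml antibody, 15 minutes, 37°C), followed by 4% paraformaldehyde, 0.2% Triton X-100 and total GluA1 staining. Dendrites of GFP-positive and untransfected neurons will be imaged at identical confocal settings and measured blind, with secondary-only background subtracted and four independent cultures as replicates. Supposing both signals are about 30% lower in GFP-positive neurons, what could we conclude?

GFP-positive neurons differ from their neighbours in having taken up plasmid and expressed Cas9 and GFP, so the first question is whether that burden could lower GluA1. Calcium phosphate can injure neurons, but untransfected cells in the same dish also meet the precipitate, and its toxicity is mainly acute, two weeks before measurement. Cas9 and GFP are generally well tolerated by neurons. To explain the result, they would have to remove nearly a third of dendritic GluA1, and stress that severe would usually also produce thin, beaded or stunted dendrites. With normal morphology, a small contribution is possible, but the whole effect is unlikely.

Live labelling also does more than mark receptors. Bivalent antibody can cluster them, and 15 minutes at 37°C permits some endocytosis, so the surface signal may gain or lose an internalised fraction depending on whether secondary antibody is added after or before Triton. Redistribution alone, however, would not readily lower total GluA1 by the same amount. Paraformaldehyde can mask epitopes and Triton can extract some membrane protein, but both act alike on the two populations. GFP bleed-through would, if anything, raise the signal in transfected cells and conceal a loss.

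The reasonable conclusion is that FRRS1L is needed for normal dendritic GluA1 levels, probably acting within the targeted neuron, given sparse transfection. The matching decreases suggest a smaller overall dendritic pool with a roughly unchanged surface fraction. They do not distinguish reduced production or delivery from faster degradation, and editing from day 2 does not separate building that pool from maintaining it. A non-targeting guide or guide-resistant rescue would make the attribution firmer, and would be expected to support it.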